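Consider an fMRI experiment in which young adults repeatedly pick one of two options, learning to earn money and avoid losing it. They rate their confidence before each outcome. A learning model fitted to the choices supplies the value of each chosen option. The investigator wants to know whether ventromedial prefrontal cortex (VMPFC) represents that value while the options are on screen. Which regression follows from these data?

Experience raises chosen value, V, and confidence, C, together. Standardise both, call their correlation ρ, and write activity as y = aV + bC + error. Omitting C makes the expected value slope a + bρ, which can be positive even when a is zero.

The omission matters. In young adults doing this rated task, confidence predicts VMPFC activity better, and value has no clear average effect once confidence is included.

To estimate a, let both variables modulate one viewing regressor. Z-score them within participant and run, across conditions. Turn serial orthogonalisation off, since it hands shared variance to whichever comes first. Inspect collinearity, then test a and b against zero and each other in an independent VMPFC mask.

A student asks, "Does anyone know why confidence wins?"

The reason is unsettled. VMPFC could track confidence, or a subjective value that ratings capture better than the model does, or both. The regression cannot choose among these. Run it to learn which predicts better, and claim value beyond rated confidence only if a stays significant.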